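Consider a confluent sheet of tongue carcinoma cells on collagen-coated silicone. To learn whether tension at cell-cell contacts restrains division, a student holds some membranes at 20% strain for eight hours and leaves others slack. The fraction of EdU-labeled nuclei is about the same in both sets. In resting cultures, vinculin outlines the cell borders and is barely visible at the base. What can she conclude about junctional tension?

The strain arrives through collagen, so it also loads matrix adhesions. Even barely visible ones can activate focal adhesion kinase (FAK), whose growth signal may cancel junctional inhibition. She should repeat the comparison with FAK inhibited in both sets, starting with 10 µM PF-573228 from two hours before stretch until fixation. If stretch now lowers labeling, and α-catenin knockdown abolishes that drop under the same inhibitor, junctions are implicated. Evidence is limited and varies between laboratories, so she should check that stretch raises phospho-FAK in her cells and that the drug prevents this.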